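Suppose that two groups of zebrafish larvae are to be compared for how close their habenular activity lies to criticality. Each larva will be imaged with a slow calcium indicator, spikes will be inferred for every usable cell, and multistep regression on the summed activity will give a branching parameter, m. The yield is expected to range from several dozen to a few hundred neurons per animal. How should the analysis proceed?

Begin by finding out how each estimate depends on neuron count. Multistep regression is usually trusted to tolerate subsampling, but in habenular calcium recordings estimated m falls as neurons are dropped. A larva with a poor yield can therefore look further from criticality. The probable cause is the summing of spikes from a small, fixed set of cells into slow frames, a combination that can bias m downward in a simulated lattice.

For each animal, draw repeated random subsets at several sizes. Sum each subset's spikes per frame, regress activity k frames later on present activity, and fit the slopes with r(k) = b·m^k. Plot mean m against subset size.

If the curves are flat across the counts your animals span, keep every neuron. If they still rise at the full count, read m as a possible lower bound. The first thing to try is then an extra comparison at one common count, as large as practical, averaged over random draws. Matching discards cells, excludes animals below that count and can leave a bias that depends on the true m. Report it beside the all-neuron result, and check other counts before interpreting a group difference.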